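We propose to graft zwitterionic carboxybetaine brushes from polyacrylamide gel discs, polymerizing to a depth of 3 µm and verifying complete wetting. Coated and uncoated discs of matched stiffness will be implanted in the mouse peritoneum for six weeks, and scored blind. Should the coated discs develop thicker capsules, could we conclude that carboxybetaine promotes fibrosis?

The proposal judges an ingredient at one extreme level. Where performance peaks at moderate levels, that confuses too much with no good. In yeast, surplus auxin receptor can weaken the very protein destruction it enables, possibly by occupying its partners separately.

Brush depth could be the surplus here, so thicker capsules would condemn this coating without condemning carboxybetaine. I can only suspect this for your materials, but there is a close precedent.

Micrometre phosphorylcholine brushes on poly(vinyl alcohol) wet completely, yet can cause far worse fibrosis than bare gel, probably through roughness. Ten-unit brushes stay smooth and can prevent encapsulation with little change in contact angle. Please add an arm made at a 10:1 ratio of monomer to sacrificial initiator, confirm its grafting chemically, and report profilometry for every arm. If overgrowth is responsible, the short brush should be smoother and less encapsulated than the deep one.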